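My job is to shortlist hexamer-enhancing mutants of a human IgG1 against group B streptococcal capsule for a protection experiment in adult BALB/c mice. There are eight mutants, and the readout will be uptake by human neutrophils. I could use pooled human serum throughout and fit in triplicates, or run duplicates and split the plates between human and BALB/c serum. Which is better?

Triplicates buy precision, but precision about an interaction with the wrong host. When a molecule relies on borrowed machinery, its shortcomings in one species may not exist in another, and neither may the full benefit of fixing them.

These antibodies borrow complement. Against pneumococci, wild-type IgG1 can look nearly useless in human serum while driving uptake in mouse serum and protecting mice, probably because mouse complement suits it better. For group B streptococci that is only a suspicion, but I could be inflating every mutant's lead.

I'll split the plates. Mouse serum at 2.5% suffices for human neutrophils with pneumococci, so I'll start both sera there and titrate parent and mutants twofold from 8 µg/mL. Each serum gets matching wells with heat-inactivated serum (56°C, 30 minutes). The raw curves should show whether the parent catches up, and the mouse set will decide my shortlist.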